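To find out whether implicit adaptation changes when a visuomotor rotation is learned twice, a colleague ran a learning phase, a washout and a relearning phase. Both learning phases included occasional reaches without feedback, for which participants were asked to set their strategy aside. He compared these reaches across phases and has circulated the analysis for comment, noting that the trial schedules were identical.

Repeat the comparison with clamped feedback, in which participants knowingly ignore a cursor on a fixed, offset path and always reach for the target. Confirm each phase with a closing no-feedback aftereffect block. Occasional strategy-free reaches can retain some aiming, and since aiming is much greater early in relearning, they can suggest implicit savings even with identical schedules. Also include a control group that adapts for the first time after matched veridical practice. Feedback during washout weakens later adaptation, so a decline alone cannot be credited to previous learning.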